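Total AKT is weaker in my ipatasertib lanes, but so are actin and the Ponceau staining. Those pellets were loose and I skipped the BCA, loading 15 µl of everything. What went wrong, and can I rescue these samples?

You almost certainly loaded less protein, since AKT, actin and Ponceau all fell together. Loose pellets are easily aspirated, and ipatasertib may also have left fewer cells. The samples are probably rescuable.

1. Run a BCA on the remaining lysate. If it's already in reducing sample buffer, use a compatible assay or estimate relative concentrations from whole-lane Ponceau.
2. Reload equal protein, ideally 10 to 20 µg, matching everything to the weakest sample. Acetone precipitate any that are too dilute.
3. If nothing remains, normalise AKT to Ponceau on the existing blot and treat the result as provisional.

If equal loads still give weak Ponceau, check the transfer. Next time, lyse adherent cells directly in the dish, or spin at 500 g for five minutes and remove the supernatant by pipette.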